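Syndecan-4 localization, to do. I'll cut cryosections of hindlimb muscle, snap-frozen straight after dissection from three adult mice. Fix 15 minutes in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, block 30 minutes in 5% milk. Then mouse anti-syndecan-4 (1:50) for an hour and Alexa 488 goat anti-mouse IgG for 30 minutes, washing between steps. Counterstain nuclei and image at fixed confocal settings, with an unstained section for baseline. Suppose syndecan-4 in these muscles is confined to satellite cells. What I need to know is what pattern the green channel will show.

Expect green outlines around most fibers, with signal in the interstitium and vessels and inside any damaged fibers. Satellite cells will be labeled too, but will be hard to pick out, so the pattern will not look satellite-specific.

The reason is that the secondary has a target besides my primary. These are unperfused mouse muscles, with the animals' own IgG in the vessels and between the fibers. Paraformaldehyde fixes it in place, and goat anti-mouse IgG will bind it. Milk does not block this specific binding. The background lies along the fiber edges, exactly where satellite cells sit, and will recur in all three mice. The unstained section shows only autofluorescence, so it would make those outlines look like real syndecan-4.

Before staining, add a block with unconjugated anti-mouse IgG Fab fragments, or switch to a directly labeled or non-mouse primary. Include a secondary-only section at the same confocal settings. Confirm that the remaining positive cells have Pax7-positive nuclei and lie beneath the laminin-stained basal lamina.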